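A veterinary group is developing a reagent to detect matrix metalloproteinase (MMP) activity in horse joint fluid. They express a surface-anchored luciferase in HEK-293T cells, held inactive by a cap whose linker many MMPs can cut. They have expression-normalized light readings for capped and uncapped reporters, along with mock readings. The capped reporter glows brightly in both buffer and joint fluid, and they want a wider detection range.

**Why might a tighter cap fail to help?** HEK-293T expresses MMP-2, -11, -15, -16 and -17, so the cells themselves can activate nearly all the reporter.

**Would marimastat be enough?** Expect residual light. For complete masking, knock out all five genes with Cas9, sequence each locus in single-cell clones, and run the assay in a verified clone.

**How should the group check this explanation?** Findings differ between laboratories, so they should first try a length-matched 3C protease linker. If only the MMP version glows in buffer, host cleavage is likely.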